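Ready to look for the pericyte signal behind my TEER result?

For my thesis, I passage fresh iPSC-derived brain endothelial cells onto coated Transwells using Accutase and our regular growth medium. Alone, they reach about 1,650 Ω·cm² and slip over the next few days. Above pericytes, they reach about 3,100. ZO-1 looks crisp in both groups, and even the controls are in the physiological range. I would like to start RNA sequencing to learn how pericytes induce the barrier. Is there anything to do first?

First find out whether the effect survives better plating. Your description includes no ROCK inhibitor, and even fresh cells can fall to roughly half their achievable TEER without one. Pericytes can reverse that loss, so you might end up sequencing recovery from passage. Neither crisp ZO-1 nor a physiological reading rules this out, and the early decline is a reason to check.

At your next passage, divide the pooled cells between regular medium and medium with 10 µM Y-27632. Refeed above and below the filter without the drug 24 hours later. Then place half of each group over pericytes, at about one per five endothelial cells, still in endothelial medium. Follow duplicate filters daily for a week, and do this for at least three differentiations.

If the inhibitor alone gets you near your present co-culture value and pericytes add little more, your finding is rescue. If they clearly improve on a high, sustained, inhibitor-treated monoculture, you have enhancement worth pursuing. Few lines have been examined this way, so yours could give either answer.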